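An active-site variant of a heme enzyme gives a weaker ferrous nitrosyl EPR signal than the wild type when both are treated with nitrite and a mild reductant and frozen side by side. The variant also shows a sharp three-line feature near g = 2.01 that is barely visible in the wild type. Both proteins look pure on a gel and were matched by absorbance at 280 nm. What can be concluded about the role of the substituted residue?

The residue probably influences the coordination of the nitrosyl heme, but these data do not establish a role in nitrite reduction or NO binding.

A sharp triplet near g = 2.01, split by about 16 to 17 G, is characteristic of five-coordinate ferrous nitrosyl heme. Some of the variant has therefore probably lost its proximal ligand bond. That could be a direct effect, a looser pocket, or damaged protein with displaced heme. Sharp lines are conspicuous, so the fraction may be small.

The weaker signal has several possible explanations:

- The variant may contain less heme, which neither a gel nor absorbance at 280 nm measures. Compare Soret to 280 nm ratios first, then match samples by pyridine hemochrome assay.
- Reduction or reaction with nitrite may be slower or less complete. A variant can need over an hour, possibly because slow proximal ligand loss pulls an unfavorable reduction forward. An anaerobic optical time course separates rate from final yield.
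- The nitrosyl may lose NO and decay once the reductant runs out. If so, excess NO donor added after reduction should raise the signal by pushing dissociation back.
- The line shape or saturation may differ. Compare double integrals per heme at nonsaturating power.

The most informative next experiment is to reduce both proteins fully and add NO directly. Equal spins per heme would point to the reduction or nitrite step, or to NO loss that the added NO masks. A triplet that persists across preparations of folded, heme-loaded variant would support a role in stabilizing the six-coordinate nitrosyl.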